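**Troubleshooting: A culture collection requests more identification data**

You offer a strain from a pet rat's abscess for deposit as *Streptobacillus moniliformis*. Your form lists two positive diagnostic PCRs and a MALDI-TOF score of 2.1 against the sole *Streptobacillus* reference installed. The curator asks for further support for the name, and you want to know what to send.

**Cause:** Your evidence supports the genus alone. An unrepresented sister species with only about 90% genome identity can pass these tests, even though remoter species fail. Repeating them will not help.

**Fix:** Amend the form to "*Streptobacillus* sp." Sequence the genome and calculate average nucleotide identity against the type strain in both directions. Claim the species if it clears the 95–96% boundary, and keep "sp." if no type strain matches.

**Check:** Such errors are thinly documented and laboratories disagree, so compare the genome result with your original call.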